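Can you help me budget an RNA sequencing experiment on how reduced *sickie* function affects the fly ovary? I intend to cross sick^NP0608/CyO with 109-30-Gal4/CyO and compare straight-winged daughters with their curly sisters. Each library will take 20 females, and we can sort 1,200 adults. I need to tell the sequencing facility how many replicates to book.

The usual arithmetic gives 200 straight-winged females and ten libraries, but wrongly treats the driver as neutral. It is an insertion in *sickie* and fails to complement the lethal sick^NP0608. Budget for essentially no such females, though the short report leaves room for survivors. A workable alternative is *sickie* RNAi, restricted by temperature-sensitive Gal80, with the same driver in your controls. For any replacement pairing of driver and mutant, check the host gene and test survival in a small cross first. Switch to RNAi, and book sequencing once you know its yield.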